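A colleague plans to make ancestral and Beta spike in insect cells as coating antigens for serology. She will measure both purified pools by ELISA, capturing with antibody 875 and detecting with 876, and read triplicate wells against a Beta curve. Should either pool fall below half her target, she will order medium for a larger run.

This plan could buy a run she doesn't need. With that pair, ancestral spike reads about a quarter of its true concentration against Beta, although each antibody alone binds both well. Triplicates won't expose the error, because every well shares it.

She should take intact, purified insect-cell preparations of both variants, handled like her pools, and establish their concentrations by A280. Each pool should then be read against its own variant's curve. She should order the medium only if a pool still misses her cutoff.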